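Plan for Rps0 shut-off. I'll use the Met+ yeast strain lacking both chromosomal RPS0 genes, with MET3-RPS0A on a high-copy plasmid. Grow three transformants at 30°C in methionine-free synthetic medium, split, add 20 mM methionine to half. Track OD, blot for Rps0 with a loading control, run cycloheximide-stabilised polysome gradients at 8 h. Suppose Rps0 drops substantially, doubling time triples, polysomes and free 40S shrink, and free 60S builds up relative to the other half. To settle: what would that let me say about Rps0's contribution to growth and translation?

The two halves differ in methionine as well as Rps0, so the first question is what else the methionine does. At 20 mM it is a generous dose that represses sulfur assimilation, raises S-adenosylmethionine and can compete with other amino acids for uptake. Some effect on growth is possible. To explain this result, however, it would have to triple doubling time and selectively deplete one ribosomal subunit. Yeast generally tolerates millimolar methionine well, and general nutritional stress tends to lower production of both subunits together or shift polysomes into 80S ribosomes. Falling free 40S with accumulating free 60S instead indicates a small-subunit shortage, matching the measured loss of Rps0. A strain with native RPS0 given the same methionine would quantify any minor contribution.

Cycloheximide can inflate polysomes somewhat by allowing initiation while elongation is blocked, but both halves receive it, and it cannot create this subunit imbalance. Likewise, the shared gradient buffers and handling offer no reason for a selective loss of 40S. The high-copy plasmid may leak under repression, which would weaken the phenotype, but the blot establishes that substantial depletion occurred.

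The result would therefore support the conclusion that Rps0 is needed for normal growth and for maintaining the supply of 40S subunits that sustains translation. With too few small subunits, fewer ribosomes load onto mRNA and unpartnered 60S accumulates. Continued slow growth is consistent with residual expression and inherited ribosomes. The experiment would not separate defective 40S production from instability, or establish an additional direct role for Rps0 in initiation.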